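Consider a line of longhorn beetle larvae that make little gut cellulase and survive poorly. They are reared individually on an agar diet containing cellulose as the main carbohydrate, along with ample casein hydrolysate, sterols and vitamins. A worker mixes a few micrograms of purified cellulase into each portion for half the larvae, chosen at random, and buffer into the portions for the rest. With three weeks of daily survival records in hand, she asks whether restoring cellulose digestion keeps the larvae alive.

Begin by asking whether the supplement could matter as food. It can when an animal's dietary protein is locked inside plant cell walls that it cannot open. Even a trace of exposed protein may then improve survival, and separating this effect from catalysis requires inactivated enzyme and an equal mass of unrelated protein.

These larvae, however, receive ample casein hydrolysate. Its peptides and amino acids are available without any cellulase, so a few more micrograms of protein add nothing of nutritional consequence. The ordinary comparison with buffer can go ahead.

Plot Kaplan–Meier curves for the two groups, censoring larvae still alive at three weeks. Fit a Cox model with treatment as the predictor, check that the hazards are roughly proportional, and report the hazard ratio with its 95% confidence interval. Individual housing means that no cage term is needed. Provided the preparation is pure and remains active in the diet and gut, better survival can reasonably be credited to cellulose digestion. A boiled preparation would be expected to behave like buffer.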